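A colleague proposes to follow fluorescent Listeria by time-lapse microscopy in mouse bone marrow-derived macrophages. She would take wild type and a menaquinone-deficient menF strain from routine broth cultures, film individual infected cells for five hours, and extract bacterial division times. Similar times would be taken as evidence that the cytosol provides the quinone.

Filming has the same blind spot as plating, because the trouble lies in the inoculum. Broth-grown menF bacteria divide normally in these cells for hours, whereas menaquinone-limited ones are impaired. Keep the broth cultures, and also grow both strains in minimal medium with 25 ng/ml or ample menaquinone. Match viable doses, image chambers with and without 50 μg/ml menaquinone, and score only internalized bacteria. If only the limited mutant slows and the supplement restores division, replace the claim of cytosolic supply with a requirement that depends on what the bacteria received beforehand.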